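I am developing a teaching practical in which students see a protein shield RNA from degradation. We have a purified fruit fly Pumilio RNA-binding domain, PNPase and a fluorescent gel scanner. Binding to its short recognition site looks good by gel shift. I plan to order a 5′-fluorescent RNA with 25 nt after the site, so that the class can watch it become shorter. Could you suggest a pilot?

A shorter band forms only if PNPase stalls at the protein. Given a tail, it may instead digest straight through, hiding genuine binding. Pilot an RNA ending 0–1 nt past the site, with a 3′ hydroxyl, and compare remaining full-length fluorescence with a protein-only sample. Confirm that this RNA disappears with BSA and that a matched nonbinder goes unprotected. Save boundary mapping for another session using tailed RNA and Dis3.

This behaviour is thinly documented, varies between labs and may not apply to Pumilio, so try your tailed design alongside.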